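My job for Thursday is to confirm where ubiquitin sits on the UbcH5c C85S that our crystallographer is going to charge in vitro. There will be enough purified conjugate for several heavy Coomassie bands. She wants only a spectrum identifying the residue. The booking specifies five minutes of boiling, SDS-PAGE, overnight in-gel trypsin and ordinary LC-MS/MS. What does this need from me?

I expect an ester on serine 85. Serine conjugates lose ubiquitin when heated or left overnight at pH 8 and 37 °C. That would matter if I were chasing a trace of cellular material or trying to explain a missing site. For a scarce sample, I would denature at room temperature.

Here, though, I will have heavy bands of an E2 charged in vitro, and I only have to identify the site. Such conjugates retain enough diglycine peptide through this very workflow. Losing some will not change which residue carries the rest, so the booking can stand.

I will boil for five minutes, run the gel and cut out the conjugate. As usual for diglycine work, I will leave out iodoacetamide, since its double adduct has the same mass. The band gets 10 ng/μL trypsin overnight in 50 mM ammonium bicarbonate and 5% acetonitrile, followed by extraction with 50% acetonitrile and 5% formic acid.

Then I will search for +114.0429 Da on serine, threonine, cysteine and lysine, with charges three and four included, and send her the spectrum that locates it.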